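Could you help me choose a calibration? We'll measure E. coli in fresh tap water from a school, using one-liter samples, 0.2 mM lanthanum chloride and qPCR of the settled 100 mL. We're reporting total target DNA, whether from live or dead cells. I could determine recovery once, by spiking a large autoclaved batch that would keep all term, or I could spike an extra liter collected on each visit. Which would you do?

Many would fret about chlorine killing the spike, but your measurement doesn't require living cells.

The larger difference is that one calibration material has been processed. A recovery factor belongs to the method and the material together, and a treatment that makes the material keep may also change how it reacts. You can get a beautifully repeatable factor that applies to none of your samples.

In this case the autoclaved batch may flocculate well while the school's water gives no enrichment, probably because its alkalinity is inadequate. You would overestimate recovery and underreport E. coli.

Spike the extra fresh liter, and improve the capture too. Give samples and spiked bottles alike 20 mM sodium bicarbonate (1.68 g per liter), dissolved before the lanthanum goes in. It helps greatly, while shifting pH within 7 to 9 does not. Check that over 60% of the target ends up in the floc phase, and get overall recovery by comparison with a directly extracted spike. Use that factor for E. coli only, because other species may be captured much less well.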